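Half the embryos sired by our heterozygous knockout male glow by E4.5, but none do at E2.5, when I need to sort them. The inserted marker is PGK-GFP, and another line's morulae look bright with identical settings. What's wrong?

Probably nothing is wrong, since half glowing at E4.5 is the expected ratio. Although PGK is called constitutive, its onset can follow the gene it sits in: around eight cells at Pou5f1, but only in blastocysts at Sox2. Look up when the embryo strongly transcribes your gene, ignoring maternal RNA. Your bright line may have an earlier host gene, a stronger promoter or maternally supplied GFP.

Host timing is only a guide, so image one litter individually at E2.5, E3.0 and E3.5 beside wild types, using a glass-bottomed dish and longer exposures, then compare with their E4.5 scores. If early intensity predicts the carriers, use that threshold.

If it doesn't, as is likely with a late gene, process all the embryos at E2.5, track them individually and identify carriers later, starting with twice as many. If you must know beforehand, biopsy one blastomere for PCR. Carrier mothers won't necessarily help, since maternal GFP can also label non-carriers.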